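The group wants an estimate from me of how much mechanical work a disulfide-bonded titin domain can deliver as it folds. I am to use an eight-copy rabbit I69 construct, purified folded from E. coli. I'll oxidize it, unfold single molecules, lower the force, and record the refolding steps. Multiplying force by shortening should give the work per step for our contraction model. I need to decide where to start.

Buried cysteines in folded titin I65–I70, which includes my domain, form few disulfides with peroxide alone, even after three days. Relying on that treatment, I could end up calculating the work of reduced domains.

I69 constructs convert almost fully overnight at 4 °C with 0.3% hydrogen peroxide and 1 mM CuCl₂, so that is where I'll start. After size exclusion and checks on mass and aggregation, I'll look for unfolding steps near 6 nm instead of 26 nm at about 170 pN. Only domains with that short signature will enter my estimate.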